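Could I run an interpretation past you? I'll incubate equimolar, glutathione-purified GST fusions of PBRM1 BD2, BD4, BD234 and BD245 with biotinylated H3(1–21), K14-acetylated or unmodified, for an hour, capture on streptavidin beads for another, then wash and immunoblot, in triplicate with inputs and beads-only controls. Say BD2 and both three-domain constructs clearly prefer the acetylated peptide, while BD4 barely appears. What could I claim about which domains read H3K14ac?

My first thought is that GST dimerises, which could strengthen binding to peptide-coated beads. But every construct carries it, and each is compared with itself on acetylated and unmodified peptide, so avidity could amplify a preference but would hardly invent one. The same tag works well on BD2, giving little reason to blame it for BD4's faint signal, and your inputs and beads-only controls cover loading and stickiness. Both three-domain constructs contain BD2, which fits nicely.

So you can claim that BD2 is sufficient to recognise H3K14ac, that BD234 and BD245 retain that preference, and that BD4 alone binds weakly at most in this assay, though it may assist alongside BD2.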